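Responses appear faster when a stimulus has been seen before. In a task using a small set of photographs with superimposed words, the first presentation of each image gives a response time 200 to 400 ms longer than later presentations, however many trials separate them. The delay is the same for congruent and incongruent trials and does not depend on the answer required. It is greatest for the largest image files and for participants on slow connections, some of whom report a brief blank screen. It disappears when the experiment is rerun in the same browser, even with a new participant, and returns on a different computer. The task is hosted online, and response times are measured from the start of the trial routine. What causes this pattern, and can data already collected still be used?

The images are almost certainly downloading after the response clock has started. The first presentation includes the download, while later ones come from the browser cache. That explains the dependence on file size and connection, and why the delay follows the browser instead of the participant.

The data are probably usable. Exclude each participant's first presentation of every image, whatever its condition, and check that the remaining trials are reasonably balanced. Confirm that second presentations are about as fast as third and later ones. For sequential analyses, also drop the trial following each first presentation, since its predecessor was displayed abnormally. Don't subtract a constant, because the delay varies by file and connection. Comparisons of new against repeated images cannot be rescued unless actual image onset was logged. Report the exclusion, and show the congruency effect with and without it.

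Before collecting more, preload and decode all images during the instructions, and resize them to their displayed dimensions. Present the word and photograph together, and start timing on the frame when they appear. Showing every image in practice also reduces any real novelty effect.

To verify the fix, clear the cache, throttle the connection in the browser's developer tools, and watch the network panel. No image should download once the trials begin.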